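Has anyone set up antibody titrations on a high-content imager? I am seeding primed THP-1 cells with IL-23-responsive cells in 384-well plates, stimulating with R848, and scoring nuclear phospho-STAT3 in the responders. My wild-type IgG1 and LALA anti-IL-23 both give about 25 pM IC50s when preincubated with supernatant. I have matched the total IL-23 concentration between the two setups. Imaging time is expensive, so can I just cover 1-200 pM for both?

That window may end before your LALA curve reaches its midpoint. Expect its IC50 around 250 pM, plausibly 125-500 pM, with the wild type remaining close to 25 pM.

Matching total IL-23 does not match what the responders experience. Preincubated supernatant arrives with antibody already bound, whereas a neighboring THP-1 cell supplies concentrated, unbound cytokine for hours. Wild-type IgG1 seems to cancel this disadvantage by docking on CD64 and capturing cytokine as it emerges. LALA takes the full penalty. Reading the wells with a microscope changes none of that.

Confirm CD64 on your producers, then run twelve threefold dilutions from 50 nM, adding antibody with the R848. Fix the cells at the signal peak found without antibody. Fit four-parameter curves, check for both plateaus, and compare each IC50 with its own supernatant value.

The tenfold figure has not been established across plate formats, and its cause is inferred. Image one pilot plate containing both setups before trimming the range.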